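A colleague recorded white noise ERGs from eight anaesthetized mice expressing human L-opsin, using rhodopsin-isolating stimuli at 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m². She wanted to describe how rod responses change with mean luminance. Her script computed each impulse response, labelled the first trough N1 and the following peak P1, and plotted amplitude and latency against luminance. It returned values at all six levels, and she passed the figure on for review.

The three brightest points may not belong on these curves. At about 2.5 to 10 cd/m², rhodopsin isolation in these mice can yield an inverted cone-like response, positive near 15 ms and negative near 40 ms, almost as large as the L-opsin response. The script would label that inverted P1 as N1 and return believable but false rod values. She should classify polarity before picking peaks, as follows.

1. Obtain two rhodopsin-isolating and two L-opsin-isolating recordings per luminance at matched mean chromaticity, plus a steady-background recording for noise.
2. Cross-correlate each response with the modulated pigment's excitation, treating the noise identically. An individual LED may run in counterphase, so using its waveform can reverse the sign.
3. Compare each rhodopsin trace with the noise, the dimmest rod trace and the negated L-opsin trace from the same luminance. A normal rod response has a trough near 32 ms, a peak near 60 ms and a late trough, N2, at 105 to 140 ms. Score similarity with signed correlation, since r² cannot distinguish a waveform from its negative.
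4. Build the rod curves only from levels with the normal shape. Present inverted traces in their own panel, neither flipped nor entered as zeros. This is the correction that matters most.
5. At retained levels, use the first 6 ms as baseline. Measure N1 and N2 from baseline, P1 from N1, and latencies from zero lag.
6. Correlate the repeats point by point. Agreement can nearly vanish around 2.5 cd/m², so that level needs caution.

Inversion alone would not show that her calibration failed, because a small silencing error is unlikely to produce a nearly full-sized cone signal. Its mechanism is unproven, however, and results from other laboratories are mixed. She should use the comparisons in step 3 to establish whether and where her own traces reverse.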